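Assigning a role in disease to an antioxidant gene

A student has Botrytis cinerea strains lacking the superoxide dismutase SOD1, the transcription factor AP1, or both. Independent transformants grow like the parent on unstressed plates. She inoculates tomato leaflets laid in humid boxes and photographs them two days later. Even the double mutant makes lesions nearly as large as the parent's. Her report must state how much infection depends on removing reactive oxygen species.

The essential step is to repeat the comparison on several hosts at once, including attached bean, Nicotiana benthamiana and Arabidopsis. Cut tomato leaflets can conceal most of a detoxification defect. Hosts also expose different things: Arabidopsis may miss the loss of AP1 alone while distinguishing the double mutant from the sod1 strain.

Apply ungerminated spores and score both lesion frequency and size at 48–60 hours. Express size, less the droplet area, relative to the parental mean within each host and run. The model should contain strain, host and strain × host, with run and plant accounted for. A supported interaction calls for separate estimates by host.

To connect a defect to plant oxidants, infect normal and RBOHD activation-impaired Arabidopsis and calculate, with a confidence interval:

R = (mutant/parent on impaired plants) / (mutant/parent on normal plants).

Values above one indicate that weakening the burst helps the mutant more than the parent.

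Why tomato conceals defects remains untested. Species should not be blamed until attached and detached leaves of one species have been compared.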